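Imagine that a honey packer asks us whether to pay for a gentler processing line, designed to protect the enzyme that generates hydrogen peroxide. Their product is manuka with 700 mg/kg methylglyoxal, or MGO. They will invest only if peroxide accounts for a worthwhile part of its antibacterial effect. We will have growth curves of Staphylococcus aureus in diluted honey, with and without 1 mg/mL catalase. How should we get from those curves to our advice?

The investment rests on what we think catalase removes. It clears peroxide, of course. But at this dose it also usually takes away part of the delay caused by reagent MGO in rich broth, with no honey present. Whether it does so within honey remains open. If it does, we could sell the packer equipment to protect activity that peroxide never supplied. A catalase-only well will not warn us, since it has no MGO delay to shorten.

So we give each honey dilution an MGO partner. Prepare honey from 1 to 32% w/v, and reagent MGO at 7 mg/L for every 1%. Run both series in replicate, with and without catalase, beside untreated, catalase-only and sugar-only controls. Inoculate at 1,000 CFU/mL and read absorbance at 595 nm hourly for 24 hours.

Delayed cultures usually reach normal density, so we compare the times at which they reach 10% of maximal absorbance. Use doses that postpone growth without preventing it.

Now calculate two numbers at each dose. The first is the hours catalase removes from the honey delay, our upper estimate for peroxide. The second is the hours it removes from the matching MGO delay. If that is within replicate scatter, there is nothing to subtract. Otherwise, take the second from the first, stopping at zero, to get a lower estimate.

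This range is the first correction to try, and it has not been validated. It assumes that delays add and that reagent MGO behaves like MGO in honey, although manuka potency does not strictly track MGO content.

Agree beforehand how many hours would be worthwhile, and show the packer the MGO rescue beside the range. If even the upper estimate falls short, advise against buying. If the lower estimate clears the threshold, recommend a processing pilot. If the range straddles it, hold the purchase until you have independent evidence of peroxide's contribution.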